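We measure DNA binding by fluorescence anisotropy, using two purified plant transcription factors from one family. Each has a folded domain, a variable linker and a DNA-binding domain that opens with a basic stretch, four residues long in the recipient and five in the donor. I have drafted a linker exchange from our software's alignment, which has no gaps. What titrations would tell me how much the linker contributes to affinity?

A quick titration could credit the linker with an affinity change caused by an added charge beside the DNA. A gapless alignment can push the donor's extra basic residue into the linker.

Treat each basic stretch as one block, match their first and last residues, and put a gap within the recipient's. Cut immediately ahead of each block, accepting a different overall length. The chimera should keep exactly the recipient's four basic residues. The effect in your family is unknown, so titrate the recipient and chimeras with and without the fifth residue under identical conditions.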